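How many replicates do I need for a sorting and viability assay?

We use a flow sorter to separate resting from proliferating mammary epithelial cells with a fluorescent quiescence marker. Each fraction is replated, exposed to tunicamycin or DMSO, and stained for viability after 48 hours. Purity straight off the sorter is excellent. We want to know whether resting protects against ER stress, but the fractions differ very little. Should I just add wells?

More wells won't fix the main problem. Purity describes the cells on the day you sorted them. Under ER stress, many cells in the proliferating fraction may become quiescent and survive better for it, so you could be comparing two largely resting populations. If a share f switches and does as well as the resting fraction, the visible difference is (1 − f) times the real one. At 90% switching, a 40-point benefit shrinks to 4.

Your assay does tell you whether the sorted state predicts survival. To test protection, you need individual histories, which an endpoint stain cannot supply.

First, introduce a live CDK2 reporter. Record for 16–24 hours before tunicamycin and roughly 48 hours after, at about 12-minute intervals, measuring cytoplasmic over nuclear signal in all cells and their offspring.

Next, make three groups from the complete records: lineages quiescent at dosing, those that switch afterward, and those that stay active. Reasonable initial criteria for switching are a ratio falling under 0.6 without division, or daughters remaining at 0.5 or less from three hours after anaphase. Tune these on untreated cells, and settle in advance how to count sisters that disagree.

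Then draw a Kaplan–Meier curve for each group. Nuclear condensation without division marks a death, and a lineage lasts until its final member dies. That favors big families, so check it by passing half of a mother's weight to each daughter. Show group proportions at every dose, along with the two-group result.

Watch for a built-in bias, since a cell must survive long enough to switch. Regroup the living cells at a fixed time after most switching, and analyze only what follows. A signal collapse just before death doesn't count as switching.

Last, treat p21-null cells, which lack spontaneous quiescence, alongside wild type, with DMSO controls for both. Greater drug-specific loss in the nulls supports protection without proving it, as p21 does other things.

The evidence for this approach comes from short experiments in one epithelial line, so measure switching in yours. If it is rare, your two fractions are enough.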